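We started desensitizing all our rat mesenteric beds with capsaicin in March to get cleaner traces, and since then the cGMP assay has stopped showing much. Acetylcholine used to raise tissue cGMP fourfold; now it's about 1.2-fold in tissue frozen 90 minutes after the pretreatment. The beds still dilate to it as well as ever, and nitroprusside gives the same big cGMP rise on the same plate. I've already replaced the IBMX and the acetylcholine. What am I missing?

My best bet is that your assay is fine and the capsaicin has suppressed endothelial NO production. Desensitization starts with a large release of CGRP, which in rat mesenteric beds can open endothelial pannexin-1 channels and shut down most stimulated NO production within an hour. Dilation can look normal because endothelium-dependent hyperpolarization and prostanoids cover the loss. Nitroprusside bypasses the endothelium, so its response clears guanylyl cyclase and the plate, but says nothing about eNOS.

I'd run these groups side by side, freezing at 90 minutes as usual:

- Use vehicle alone. If the fourfold rise returns, the pretreatment is responsible.
- Use capsaicin alone to reproduce the loss.
- Give CGRP8-37 (300 nM to 1 µM) from 15 minutes before capsaicin through washout. Rescue implicates the released CGRP.
- Give CGRP alone (about 100 nM) for the same time as capsaicin, which should mimic the loss.

Include an unstimulated sample for each and compare absolute cGMP per mg protein, since a raised baseline also shrinks a fold change. For a quicker hint, try 100 µM L-NAME on acetylcholine dilation, with 10 µM indomethacin present to block prostanoid compensation. L-NAME should have less effect in pretreated beds.

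If blocking CGRP doesn't help, consider a direct effect of capsaicin on the endothelium, especially at 10 µM or more, and try 1 µM for 20 minutes, still under antagonist cover. If vehicle beds fail too, keep the solvent at or below 0.1% and compare with beds frozen earlier. Check that freezing still catches the peak, usually within about a minute of acetylcholine.

For routine cGMP work, I'd drop the capsaicin. If you need the quiet traces, try a CGRP antagonist alone, or desensitize under antagonist cover once you have shown that cGMP is preserved, the nerves still desensitize and the antagonist washes out. Don't assume a longer washout after capsaicin will be enough, since eNOS expression can fall within a few hours. Analyse the data collected since March separately, because the dilation may have had a different mechanism.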